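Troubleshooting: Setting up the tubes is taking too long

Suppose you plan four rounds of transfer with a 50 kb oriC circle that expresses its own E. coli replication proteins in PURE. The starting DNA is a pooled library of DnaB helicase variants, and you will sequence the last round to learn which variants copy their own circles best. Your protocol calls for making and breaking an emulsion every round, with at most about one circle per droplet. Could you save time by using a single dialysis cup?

Keep the emulsion. When the aim is simply to propagate one such circle in bulk, smaller DNA byproducts appear after about two rounds, and 8% dextran suppresses them well enough to make droplets unnecessary for a short series.

Your pool, however, is a selection among helicase variants. In a shared cup, a good helicase would copy circles encoding poor ones too, so enrichment would no longer report the protein's quality. Droplets keep each protein with the DNA that encodes it. Emulsify at your planned loading in all four rounds, then sequence the recovered pool.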